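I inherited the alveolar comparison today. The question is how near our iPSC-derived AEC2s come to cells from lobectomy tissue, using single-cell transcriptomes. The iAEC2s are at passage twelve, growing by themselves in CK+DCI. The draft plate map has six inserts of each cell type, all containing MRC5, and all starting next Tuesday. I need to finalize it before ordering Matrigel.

I must take MRC5 out of the iAEC2 wells. Within a week it would depress SFTPC and send some cells into a KRT17-positive transitional state, making our line look less like primary cells than it is. The primaries still need their feeders, so they start Tuesday and get 21 days. I'll plate the faster iAEC2s two Tuesdays later, giving them seven days to reach similar confluence for a joint capture. Both get CK+DCI. I'll check those intervals against our growth rates and disclose that feeders and duration differ.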